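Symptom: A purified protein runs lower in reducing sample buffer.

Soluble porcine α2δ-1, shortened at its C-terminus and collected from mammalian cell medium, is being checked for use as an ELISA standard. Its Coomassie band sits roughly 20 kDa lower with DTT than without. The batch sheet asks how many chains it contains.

Leave that entry open. Such constructs can shift as though δ had left while remaining mostly uncleaved, so neither the direction nor the size of the shift counts chains. Blot both conditions with a δ-specific antibody, keeping small products on the gel. Then compare intact masses with and without DTT. If the reduced main species keeps its δ signal and its mass, enter "mostly one chain". Cleaved protein would lose both that signal and the mass of glycosylated δ. If the tests conflict, repeat the reduction under denaturing conditions.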